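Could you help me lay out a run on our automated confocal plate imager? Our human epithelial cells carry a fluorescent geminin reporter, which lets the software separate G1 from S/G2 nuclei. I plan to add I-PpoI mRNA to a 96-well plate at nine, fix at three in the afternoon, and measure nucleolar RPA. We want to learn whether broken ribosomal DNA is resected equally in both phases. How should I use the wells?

Spend them on earlier fixations first. For two hours after transfection, substantial nucleolar RPA is largely restricted to S/G2. G1 cells join from about four hours, so your afternoon plate could make the phases look alike. Imaging more wells would only make that misleading comparison more precise.

1. Seed five plates and fix them 0, 1, 2, 4 and 6 hours after adding mRNA. If you can afford just one, fix it at eleven in the morning. Most nucleoli already have caps by then.
2. Include wells receiving catalytically inactive I-PpoI on every plate, and use them to set the RPA cutoff.
3. Check your reporter gates against Cyclin A staining.
4. Stain for γH2AX, and for the nuclease if possible. Both gates need comparable early damage, or a lack of RPA could simply mean a lack of breaks.
5. Draw masks that cover the nucleolar interior and rim, because foci can appear before caps. Do not let the software score a cap alone as resection.
6. Within each gate on each plate, divide the number of damaged nuclei above the RPA cutoff by the total number of damaged nuclei. Plot both fractions against time.
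7. Add MRE11 inhibitor wells, where RPA should drop, and stain parallel wells for RPA2 phosphorylated at Ser4/Ser8.
8. Take your main comparison from the first plate on which both gates are clearly damaged and S/G2 RPA exceeds background. Expect this at one to two hours, but check, since the timings rest on only two human lines.

If an early gap closes later, report stage-dependent prompt resection, followed by G1 resection after extended nuclease exposure. The enzyme may keep recutting repaired sites until even G1 cells resect them, although your plates cannot distinguish that from G1 simply being slower.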